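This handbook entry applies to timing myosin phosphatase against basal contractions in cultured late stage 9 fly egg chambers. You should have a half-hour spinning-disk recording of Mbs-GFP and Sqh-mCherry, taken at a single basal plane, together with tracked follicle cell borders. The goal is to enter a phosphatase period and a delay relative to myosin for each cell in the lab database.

Mbs relocates within this very plane toward myosin, leaving its basal total nearly unchanged.

1. Place a small, cell-anchored square inside the brightest medial patch of time-averaged myosin, because broad masks let depleted areas cancel the enrichment.
2. Compare its bleach-corrected traces with whole-cell means, because local pulsing without overall change indicates redistribution.
3. Take period from autocorrelation and delay from cross-correlation within the square, because the oscillation survives there.
4. Standardize on the smallest square giving a consistent delay, because no ideal size is established.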